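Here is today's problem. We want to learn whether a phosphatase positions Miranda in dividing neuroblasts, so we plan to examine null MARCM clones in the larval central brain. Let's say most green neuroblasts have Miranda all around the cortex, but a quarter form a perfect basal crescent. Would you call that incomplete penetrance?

Not yet. These neuroblasts can quit expressing tub-GAL80 without losing it, so your perfect crescents may belong to green heterozygotes. Stain for the phosphatase. If it might outlast its gene, try first a GAL4-independent marker that is lost along with the GAL80 arm. Borrow the dosage that quiets reporter lines, one GAL4 and two tub-GAL80s, with both repressors distal to the same FRT. See what background remains by counting some twenty lobes each from matched unshocked and shocked siblings. Then reserve "incomplete penetrance" for crescents in cells you have shown to be mutant.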